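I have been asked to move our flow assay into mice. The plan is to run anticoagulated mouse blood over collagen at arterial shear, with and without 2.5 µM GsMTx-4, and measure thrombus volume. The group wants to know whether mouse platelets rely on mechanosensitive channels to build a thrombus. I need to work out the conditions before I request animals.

A smaller thrombus would tell me that the peptide works, but not through which channel. In washed human platelets, GsMTx-4 takes about 40% off calcium responses through the ATP-gated channel P2X1. In flowing human blood, the P2X1 antagonist NF449 removes roughly a third of thrombus volume. I could therefore credit mechanosensitive channels with something that belongs to P2X1.

The fix works in PPACK-treated human blood on collagen at about 1,000 s⁻¹, although the drugs' actions on P2X1 there are inferred from washed cells. For mice, I need my own checks.

First, I will confirm that 1 µM NF449 abolishes the calcium response to 10 µM α,β-methylene ATP in washed platelets. I need external calcium, plus 0.32 U/mL apyrase to prevent P2X1 desensitisation.

Second, I will compare NF449 with vehicle in matched blood under flow. A drop means that P2X1 matters here, without telling me how GsMTx-4 acts. If there is no drop, I can omit NF449 only if it works in my assay medium and I could have detected a fall much smaller than the one GsMTx-4 causes.

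Third, unless those conditions are met, I will divide each blood pool among vehicle, 2.5 µM GsMTx-4, 1 µM NF449, and both drugs. This is the step that matters most.

Fourth, I will calculate two reductions per pool. The total effect is (vehicle − GsMTx-4)/vehicle. Action beyond P2X1 is (NF449 − both)/NF449, where there may be less thrombus left to inhibit.

I must not call their difference off-target action. One untested possibility is that mechanosensitive channels promote the ATP release that activates P2X1, in which case NF449 would hide part of their real role. I will request enough blood for four arms and report both reductions with their denominators.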